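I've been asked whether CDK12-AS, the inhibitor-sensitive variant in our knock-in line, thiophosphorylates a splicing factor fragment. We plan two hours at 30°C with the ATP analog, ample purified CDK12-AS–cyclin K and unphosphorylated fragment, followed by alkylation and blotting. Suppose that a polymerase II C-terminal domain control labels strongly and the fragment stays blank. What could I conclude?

I'd be interpreting missing product, and an enzyme's response to inhibitor never promises a detectable yield. In knock-in nuclei, CDK12-AS can miss true substrates, which calls for expressing more of it and checking cyclin K binding. The probable explanations require either scarce kinase or sites that already carry phosphate.

Neither exists in my tube. I supply plenty of kinase, already paired with its cyclin, and every site on the fragment starts empty. The control would show that the reaction works.

I could conclude that the fragment is at best a poor substrate under these conditions. Extra expression in the knock-in has no bearing on that, so I'll run the assay as planned.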